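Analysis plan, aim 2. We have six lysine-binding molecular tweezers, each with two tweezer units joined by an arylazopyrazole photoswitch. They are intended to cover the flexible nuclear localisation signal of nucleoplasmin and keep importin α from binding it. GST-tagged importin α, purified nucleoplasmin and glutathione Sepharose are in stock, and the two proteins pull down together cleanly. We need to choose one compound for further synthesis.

We will compare compounds by fluorescence anisotropy. Such tweezers can bind glutathione Sepharose, so pull-downs can miss inhibitors and favour whichever compound does not stick. We will preincubate 50 nM Cy5-labelled signal peptide with 20 µM of each compound, then titrate importin α, holding peptide and compound concentrations constant. Compound goes first because displacing a tight, preformed complex may fail. We will fit each curve to the quadratic binding equation and divide its apparent KD by the solvent-only KD. The largest reproducible ratio wins, and unresolved compounds count as tied.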